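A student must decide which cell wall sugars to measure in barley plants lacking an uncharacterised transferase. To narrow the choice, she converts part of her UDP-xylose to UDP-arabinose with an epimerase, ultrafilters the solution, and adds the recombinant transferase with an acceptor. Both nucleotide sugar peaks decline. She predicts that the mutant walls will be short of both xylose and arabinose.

Only a membrane stood between the epimerase and her assay.

**Why does that weaken her prediction?** Traces of epimerase may pass through and refill whichever donor is used, so a transferase specific for one would deplete both.

**How can she check?** She should spike transferase-free filtrate with UDP-xylose and watch for new UDP-arabinose throughout the assay period. Unspiked filtrate is already at equilibrium and reveals nothing.

**What should her prediction rest on?** It should rest on which sugars become attached to the acceptor in reactions shown to lack epimerase activity.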